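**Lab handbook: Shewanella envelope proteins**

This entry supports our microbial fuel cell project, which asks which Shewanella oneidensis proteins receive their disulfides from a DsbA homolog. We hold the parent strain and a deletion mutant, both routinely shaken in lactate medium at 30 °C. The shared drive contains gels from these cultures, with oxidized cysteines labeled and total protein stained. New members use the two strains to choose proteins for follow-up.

A quick reading of those gels could dismiss true substrates, because aerated cells can oxidize some of them without DsbA.

1. **Grow both strains in completely filled, sealed screw-cap tubes, beside a shaken pair.** Restricting oxygen suppresses the background that hides dependence.
2. **Supply fumarate to all cultures and pilot their growth.** Shewanella needs another electron acceptor once oxygen runs low.
3. **Inoculate lightly and monitor spare tubes.** Most harvested protein should be made after oxygen declines.
4. **Quench growing cells immediately on opening.** Mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA and chill for at least 20 minutes, because acid halts thiol exchange.
5. **Label as usual and scale to unaffected cytoplasmic spots.** Scaling to total label flattens real differences.
6. **Compare label per protein within each growth condition.** Oxygen also changes metabolism. Pursue repeatable parent-to-mutant ratios of 1.5 or more, and inspect missing spots for degradation.

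This approach rests on limited E. coli evidence. Check whether sealing widens the strain difference for an abundant disulfide-bonded envelope protein here.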